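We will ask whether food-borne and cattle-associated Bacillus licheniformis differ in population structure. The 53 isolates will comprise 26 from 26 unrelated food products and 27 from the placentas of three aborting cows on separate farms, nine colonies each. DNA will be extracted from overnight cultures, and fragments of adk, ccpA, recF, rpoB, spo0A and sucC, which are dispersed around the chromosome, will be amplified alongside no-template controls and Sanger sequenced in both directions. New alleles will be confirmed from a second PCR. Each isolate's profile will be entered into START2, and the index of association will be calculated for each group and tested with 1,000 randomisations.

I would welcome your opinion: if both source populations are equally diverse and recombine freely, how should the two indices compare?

The index of association was devised for collections in which each isolate is a separate draw from a population. It compares the observed variance in the number of loci differing between pairs of isolates with the variance expected if alleles assort independently. Free recombination gives a value near zero, provided that the loci are not tightly linked and the isolates are independent. Physical linkage is of little concern because these six genes are dispersed, and 26 unrelated foods are a reasonable approximation to independent draws.

The placental isolates lack that independence. An infection of a placenta is likely to be founded by one or a few strains, so nine colonies will mostly be copies of one clone. Recombination in the wider cattle-associated population does nothing to undo that recent expansion. The 27 isolates therefore probably represent about three genotypes.

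The effect is large. With one clone per cow, 108 of the 351 pairs come from the same animal and differ at no loci, while the other 243 differ at most loci if the population is diverse. Taking all six as different gives an observed variance of about 7.7, against 1.3 expected under independence. The index, their ratio minus one, is then 5, the maximum for six loci. Shared alleles or an occasional second strain would lower it, but approaching zero would require most colonies within each placenta to be unrelated. Randomisation offers no protection, because shuffling alleles among isolates breaks up the duplicates and makes the observed value look exceptional.

The food index should thus be near zero and probably nonsignificant, while the cattle index should be strongly positive, roughly 3 to 5, with P at about the 0.001 limit. This difference would arise from sampling despite identical population structures. Keeping one isolate per sequence type per cow removes the inflation but leaves about three, too few for a useful test. The comparison needs one isolate from each of roughly 25 unrelated cases, preferably on separate farms.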